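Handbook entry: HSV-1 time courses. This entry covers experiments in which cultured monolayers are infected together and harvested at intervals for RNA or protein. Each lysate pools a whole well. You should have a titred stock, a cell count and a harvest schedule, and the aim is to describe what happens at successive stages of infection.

Bind virus in the cold at a multiplicity of infection (MOI) of about 20, then run the infection at 39°C. The temperature matters most. After conventional warming to 37°C, cells begin expression over a few hours, so neighbouring harvests overlap in stage. Even tightly timed nuclear entry leaves most of that spread, which apparently arises largely inside the nucleus.

1. Calculate inoculum volume as 20 × cell number ÷ titre. Although 1 − exp(−MOI) predicts over 99% infection at MOI 5, the higher dose shortens the wait from first to median onset. It does little to the interquartile range.
2. Leave cells in their usual serum beforehand, because starvation offers no evident gain under these conditions.
3. Bind for one hour at 4°C, rocking every 15 minutes for even coverage. Wash once with cold PBS to remove free virus.
4. Warm rapidly to 39°C and record time zero. In small chambers, add one volume of ice-cold medium to guard against overheating, then immediately four volumes at 42°C. For larger formats, measure the result in a dummy well first.
5. Maintain 39°C, including during handling. This narrows onset while hardly moving its median. Cooling delays expression and makes runs inconsistent.
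6. Harvest time-matched mocks at 39°C, because heat itself changes host transcription.
7. Validate against 37°C. Image a reporter every ten minutes in a few hundred nuclei per well, fit a quadratic to each early trace, and define onset where it meets baseline. Across replicate wells, compare interquartile ranges and first-to-median intervals, remembering that outliers affect the latter more.

Confirm the benefit with a native viral gene, since support comes mainly from a heat-responsive CMV promoter reporter in Vero cells. Better synchrony at late stages is not established. If your question depends on normal temperature or a low dose, retain that condition and accept broader timing.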